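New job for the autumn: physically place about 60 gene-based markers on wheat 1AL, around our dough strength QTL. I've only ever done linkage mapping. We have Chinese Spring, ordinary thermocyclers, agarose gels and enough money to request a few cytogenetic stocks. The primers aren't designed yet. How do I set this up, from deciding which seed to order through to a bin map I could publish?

Use Chinese Spring deletion lines, scoring 1A-specific PCR products as present or absent.

- Order now from Kansas State's Wheat Genetics Resource Center or NBRP Japan. Request nulli-tetrasomics for 1A, 1B and 1D, ditelosomics 1AL and 1AS, and deletions 1AL1 (fraction length 0.17) and 1AL3 (0.61), plus any others breaking near your QTL. Ask which segregate. Treat 1AL6 (0.56) as supplementary, since it can retain distal sequences, making those markers look proximal.
- Extract four plants per line separately, verify them with known 1AL markers, including several distal ones, and bag heads for seed.
- Locate your QTL flanks on the IWGSC reference and choose genes across the arm, concentrating there. Include Glu-A1, the obvious dough strength candidate.
- Align the three homoeologues and put A-specific bases at the primers' 3′ ends, aiming for 200 to 600 bp. Design about 80 pairs to allow for failures.
- Start with 50 ng DNA, 35 cycles, 60°C annealing and 2% agarose. Keep markers that disappear only in nulli-1A among the nulli-tetrasomics.
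- Score the panel twice, with water and a multiplexed control from another chromosome, so failed reactions cannot pass as deletions.

Check that losses are nested: a marker missing from a longer arm must be missing from every shorter one. Set aside any line that repeatedly breaks this order. Each marker then lies between the breakpoints of the longest arm lacking it and the shortest retaining it. Presence in both 1AL1 and 1AL3 means centromere to 0.17, in 1AL3 alone 0.17 to 0.61, and in neither 0.61 to 1.00. Publish primers, scores, fraction lengths and reference coordinates.

For stubborn genes, digest a shared product at an A-specific restriction site. Bins are large and leave markers unordered within them, so narrowing the QTL will still need recombinants.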